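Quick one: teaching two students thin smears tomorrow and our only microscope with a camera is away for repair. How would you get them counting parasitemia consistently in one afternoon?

I'd have them count the same fields on an ordinary microscope, taking turns without moving the stage.

- Start with 20 minutes on printed CDC DPDx images, covering stages, platelets and stain precipitate.
- Agree on rules: a multiply infected cell counts once, free parasites don't count, and gametocytes are tallied separately.
- Under 100x oil, have each sketch the positives in five monolayer fields, then resolve disagreements with you. An eyepiece grid and tally counters help.
- Finish with three coded slides you've already counted, scoring at least 1,000 red cells each.

Stain those slides beforehand, since first smears are rarely countable. At 2% parasitemia, counts from about 1.1 to 2.9% are ordinary sampling noise, so look for someone running consistently high or low.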